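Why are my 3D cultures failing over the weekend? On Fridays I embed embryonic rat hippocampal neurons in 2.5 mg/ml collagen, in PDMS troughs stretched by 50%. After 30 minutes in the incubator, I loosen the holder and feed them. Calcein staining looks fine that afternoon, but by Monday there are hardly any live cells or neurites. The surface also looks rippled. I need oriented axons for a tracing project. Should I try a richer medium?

**Best answer:** First change when you loosen the holder. Letting PDMS recoil around set collagen can kill most neurons within three days, even while they are still rounded at release. Friday's stain comes too soon to reveal this. The ripples also point to late release, because a finished network buckles. It probably transmits harmful stress too, although the cause of death is unproven. Richer medium would leave that compression unchanged.

Load the cold cell mixture, wait about five minutes at room temperature, and loosen the holder while the collagen is partly liquid. Only then give it 30 minutes at 37 °C and feed it. Released this way, even your 50% stretch is compatible with survival and aligned growth, though 30–40% is enough.

Gelation speed varies, so image labelled collagen from your batch and pick the earliest release that aligns well once short fibrils appear. Three minutes is generally too soon.

Next Monday, compare against an unstretched gel using live/dead staining and a metabolic assay. Check separately that neurites run perpendicular to the stretch.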